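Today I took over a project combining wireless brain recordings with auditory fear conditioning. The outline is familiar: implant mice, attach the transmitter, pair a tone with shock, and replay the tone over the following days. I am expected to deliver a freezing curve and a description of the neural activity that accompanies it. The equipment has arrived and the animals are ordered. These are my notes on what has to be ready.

Both deliverables assume that a motionless mouse can be classified. With a transmitter on its head, even an adult male may let the floor or a wall take the weight, nose dropped or head slanted. Is it frightened or taking a break? I am tempted to leave that to video review, but two reviewers could agree and both be wrong. Calling it all freezing might hide extinction, and cutting it all would throw away real responses.

The pilot therefore comes ahead of the cohort. Little is documented about the size of this bias, a tolerable load, or whether acclimation cures it, so I have to look for myself.

I'll put the full assembly on the balance, with battery, connector, and cement, and choose the lightest build that sits low over the midline. A few habituated mice will then be filmed before any conditioning, wearing it and not wearing it, for the entire session length. One camera goes beside the chamber, because I could miss propping from overhead. My measures are locomotion, immobility, and time propped.

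Any device-induced propping, or immobility above the usual spread between days, sends me back to reduce or support the weight and try again. If bout alignment is indispensable, I'll consider a commutator and counterbalanced tether.

Normal posture clears me to calibrate motion scoring. After training, I should see little baseline immobility and an increase at the tone. Undecidable seconds get their own column, and I'll check my conclusions with them assigned each way.

If that column stays large, I won't report freezing for the recorded mice. A parallel cohort without devices will supply the curve under the same protocol, and neural activity will be compared between tones and baseline, with no link to single bouts.

For dorsomedial prefrontal electrodes, I can add 4 Hz episodes. I'll filter forward and backward at 2–6 Hz, extract the Hilbert envelope, and threshold at its median plus one median absolute deviation, using only data before tone one for both. The spectrum must have a real peak, and conditioned tones must raise 2–6 Hz power relative to 1–100 Hz power. I'll present these as neural episodes, because the rule is unvalidated for freezing, and using prefrontal signals to define the behavior they supposedly encode is circular.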